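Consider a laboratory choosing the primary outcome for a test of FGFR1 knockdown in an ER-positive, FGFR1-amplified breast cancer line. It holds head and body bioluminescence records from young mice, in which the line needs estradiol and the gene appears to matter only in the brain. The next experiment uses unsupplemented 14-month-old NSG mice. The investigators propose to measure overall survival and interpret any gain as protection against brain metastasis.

Survival reflects brain protection only if brain disease determines when animals die. The proposal assumes that withholding estradiol keeps the body nearly clear. Hormone requirements change with the host, however, and aged mice, even ovariectomized ones, can develop widespread metastases without supplementation. Extracranial growth should be expected in most or all controls.

Gene dependencies can shift as well. In aged hosts, FGFR1 knockdown may also reduce or delay body disease, so longer life could reflect benefit outside the skull. Age-related deaths, often around a third of a cohort, blur survival further.

The sound design compares knockdown with control cells within each host type and specifies brain and body burden as separate outcomes. Compare these at a common time, chosen to precede most systemic humane endpoints. Record why each animal was removed, count parenchymal lesions blind, and inspect organs ex vivo. Describe an effect as brain-specific only for hosts in which the body measurements support that claim.

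Because few lines have been characterized this way, an aged pilot should establish the timing.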